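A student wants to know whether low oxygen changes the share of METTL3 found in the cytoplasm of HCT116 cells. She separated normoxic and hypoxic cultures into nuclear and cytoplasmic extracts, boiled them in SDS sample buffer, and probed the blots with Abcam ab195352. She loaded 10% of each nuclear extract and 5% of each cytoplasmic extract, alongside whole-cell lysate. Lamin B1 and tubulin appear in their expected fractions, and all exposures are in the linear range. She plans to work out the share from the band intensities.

The calculation follows from how a band gets its intensity.

1. Let N and C be the amounts of METTL3 in the complete nuclear and cytoplasmic extracts. After local background is subtracted, a band's intensity is the amount in the extract, times the proportion loaded, times a detection efficiency. Thus Bn = 0.10 × kn × N and Bc = 0.05 × kc × C.

2. Ask whether kn and kc are comparable, since they must cancel. With ab195352, this assumption fails in immunofluorescence. The antibody stains nuclei but barely registers cytoplasmic METTL3, even though it passes knockdown validation. An imaging experiment would therefore call for Proteintech 15073-1-AP, checked against fractionation and tagged protein.

3. Note how these samples were prepared. They were boiled in SDS and blotted, and ab195352 recognizes both pools on denaturing westerns. For lanes on the same evenly transferred membrane, she can take kn = kc = k and keep her antibody.

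4. Undo the difference in loading. The first step gives N = 10 × Bn / k and C = 20 × Bc / k.

5. Form the share, in which k cancels: C / (N + C) = 2 × Bc / (Bn + 2 × Bc). The factor of two appears because she loaded half as large a proportion of the cytoplasmic extract.

6. Confirm the ordinary conditions for densitometry. Linear exposures make intensity proportional to amount, and the clean markers argue against substantial mixing of the fractions. The whole-cell lanes show whether total METTL3 also changed.

7. Calculate the share for every independent preparation, and compare hypoxia with normoxia, reporting the difference and its uncertainty.

Her planned analysis is sound. She can go ahead with the blots she has and read a reproducible rise as a larger cytoplasmic share of METTL3.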